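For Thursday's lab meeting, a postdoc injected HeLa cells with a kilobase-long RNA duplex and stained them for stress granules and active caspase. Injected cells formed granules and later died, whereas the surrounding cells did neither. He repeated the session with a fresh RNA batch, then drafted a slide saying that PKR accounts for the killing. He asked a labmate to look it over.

The granules support PKR activation, but the slide claims sufficiency. On its own, PKR kills only around half of HeLa cells. Swift, near-total death also takes TRIF and acidic endosomes, even when the RNA arrives by needle and surrounding cells stay silent. By arresting translation, PKR depletes cFLIP, freeing caspase 8 to respond to an otherwise tolerated endosomal signal.

He should repeat the injections in normal, PKR-null, TRIF-null, double-null and MAVS-null cells, watching from hour 3 to hour 24 so that delayed death is visible. He should also try six-hour preincubations in chloroquine (20 µM) and, separately, ammonium chloride (20 mM). Less death with granules intact would implicate endosomes, although only a TLR3 knockout would confirm that receptor.

Testing external RNA alone would mislead him. He needs poly I:C in the medium (5 µg/ml) and coumermycin (10 nM), singly and jointly, on PKR-null cells carrying gyrase B–PKR. A TRIF-dependent drop below the product of the single surviving fractions would support synergy. For Thursday, the slide should say that injection induced apoptosis and that the sensing sites remain undetermined.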